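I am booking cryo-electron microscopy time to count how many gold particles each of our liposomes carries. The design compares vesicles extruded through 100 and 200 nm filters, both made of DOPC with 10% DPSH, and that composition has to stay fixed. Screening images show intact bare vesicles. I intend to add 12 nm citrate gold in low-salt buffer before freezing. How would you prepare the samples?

Such counts arise when particles reach a membrane and stick before freezing. DPSH's anionic phosphate repels citrate gold, so plain mixing would mostly give images of free particles. First titrate the vesicles (9 mg/mL) with 1 M HCl to a positive zeta potential, which may take a pH near 2. As a starting ratio, add 100 µL to 220 µL of stirring colloid (about 1 mM gold atoms), in 50 µL portions three minutes apart. Stir for two hours, dialyze against cold Tris overnight, and check the pH before freezing. Never acidify gold alone, because it aggregates.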